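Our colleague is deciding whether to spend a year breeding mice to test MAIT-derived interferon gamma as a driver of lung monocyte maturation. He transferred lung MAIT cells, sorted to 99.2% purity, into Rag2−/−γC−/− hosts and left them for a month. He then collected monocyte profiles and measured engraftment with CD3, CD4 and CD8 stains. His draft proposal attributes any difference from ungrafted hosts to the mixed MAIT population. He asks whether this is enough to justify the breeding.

The natural first move is to cite the sort purity and treat every recovered CD3+ cell as a MAIT cell. That is unsafe here. Conventional T cells can expand from a trace to around one in ten within a fortnight, and they also make interferon gamma. His endpoint panel cannot distinguish them, so the breeding should wait for a cleaner transfer.

The remedy is a short course of anti-CD4 with anti-CD8. He may expect this to replace his mixed population with a double-negative one. In practice, the contaminants fall below detection, while the MAIT population settles at nearly its usual frequency with CD4+, CD8+ and double-negative cells in roughly wild-type balance. He would still be testing the population his proposal describes.

I recommend that he repeat the work this way.

1. Harvest donor lungs a week after bacterial priming to obtain enough cells.
2. Isolate live CD45+ CD3+ cells that bind MR1–5-OP-RU tetramer, save their subset profile and deliver 10^5 per host intravenously.
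3. Administer both antibodies intraperitoneally, at 0.1 mg apiece, on day 2 and once more on day 5 or 6.
4. Withhold further antibody and let the graft stabilise until at least two weeks after transfer. His one-month endpoint is suitable.
5. Include untreated recipients and hosts receiving antibody alone, since monocytes might respond to treatment itself.
6. Add tetramer to the endpoint panel and confirm that tetramer-negative T cells are gone. Report MAIT numbers, because their percentage rises whenever contaminants are removed.
7. Compare subsets against the input and untreated grafts, checking for masking by residual antibody if either coreceptor seems absent.

That last comparison matters because subset preservation is thinly documented and unexplained, and small or temporary losses remain possible. If monocytes mature more in cleaned recipients than in antibody-only hosts, he has a sound reason to pursue the MAIT mechanism.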